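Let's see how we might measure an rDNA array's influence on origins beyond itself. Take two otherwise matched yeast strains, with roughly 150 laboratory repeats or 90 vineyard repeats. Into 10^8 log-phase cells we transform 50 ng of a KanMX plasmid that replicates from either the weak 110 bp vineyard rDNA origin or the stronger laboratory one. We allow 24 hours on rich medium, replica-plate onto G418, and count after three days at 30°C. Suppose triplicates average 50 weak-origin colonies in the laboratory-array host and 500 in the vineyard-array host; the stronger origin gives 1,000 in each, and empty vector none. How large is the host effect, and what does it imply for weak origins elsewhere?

The stronger origin gives 1,000 colonies in both hosts, and that is the comparison we need. Might the vineyard-array host simply take up DNA or survive selection better? If so, we would expect more colonies with both plasmids, so a general difference of that kind cannot readily explain the result. The blank empty-vector plates also show that colony formation depends on the inserted origin.

Relative to the stronger origin, the weak one yields 50/1,000, or 5%, in the laboratory-array host and 500/1,000, or 50%, in the vineyard-array host. We therefore have a tenfold host effect on the establishment of weak-origin transformants. Colony formation compounds replication success over many divisions, so the difference in firing per cell cycle need not be tenfold.

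Because the plasmid is a separate molecule, we conclude that the array influences origin function in trans. This fits the shorter vineyard array competing less for limiting initiation factors. We would predict that weak chromosomal origins also fire more readily in that host, while strong origins gain little.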